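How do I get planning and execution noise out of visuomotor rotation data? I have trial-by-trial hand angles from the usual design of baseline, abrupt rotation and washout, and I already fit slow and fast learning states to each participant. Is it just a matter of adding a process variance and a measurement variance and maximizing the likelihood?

Let the fast state's planning variance grow with that state, as s² + κ²x_f², keeping s² for the slow state. Reaches become more variable early in learning, and fixed variances credit too much to execution and too little to planning.

The evidence is modest, so also fit κ = 0 with constant and with error-dependent execution noise. Subtract each noise-free trajectory and compare group-averaged lag-one autocovariance, in windows of about 21 trials, against each model's simulations. An early rise favors planning noise, while a dip favors execution noise. This separates them better than AIC.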